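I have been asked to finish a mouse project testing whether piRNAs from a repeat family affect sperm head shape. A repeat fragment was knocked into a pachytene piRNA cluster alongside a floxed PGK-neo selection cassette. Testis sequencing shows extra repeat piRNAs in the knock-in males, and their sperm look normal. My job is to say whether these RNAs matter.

I can't interpret this while PGK-neo remains. A strong promoter inside a cluster may yield RNAs that are sequenced but inactive. Evidence for this is thin and comes from flies, so I'll test it here. I'll cross to Cre, breed Cre out, confirm cassette loss and insert retention by PCR, then resequence and rescore matched parental, marked and excised males. The excised allele decides. I'll also raise the RNAs from their native locus. As with Kipferl loss in flies, that corroborates only if replicated sequencing shows a small RNA rise in my assayed genotype's testes.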